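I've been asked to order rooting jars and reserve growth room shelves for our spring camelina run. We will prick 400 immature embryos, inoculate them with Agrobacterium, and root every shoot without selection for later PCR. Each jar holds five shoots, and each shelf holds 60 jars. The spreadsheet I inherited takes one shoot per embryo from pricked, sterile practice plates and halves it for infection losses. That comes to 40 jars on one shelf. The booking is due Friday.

Those practice embryos were pricked but never inoculated. In camelina, adding inoculation to pricking can lift shoot numbers two- to threefold, although inoculation alone does nothing, so halving could leave me badly short. I'll provisionally allow three shoots per embryo: 400 × 3 gives 1,200 shoots, needing 240 jars and four shelves. That allowance has thin support, so I'll start three dishes of 20 pricked, inoculated embryos without selection and revise the booking from their yield. I'll also recount the main run during elongation before pouring anything.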